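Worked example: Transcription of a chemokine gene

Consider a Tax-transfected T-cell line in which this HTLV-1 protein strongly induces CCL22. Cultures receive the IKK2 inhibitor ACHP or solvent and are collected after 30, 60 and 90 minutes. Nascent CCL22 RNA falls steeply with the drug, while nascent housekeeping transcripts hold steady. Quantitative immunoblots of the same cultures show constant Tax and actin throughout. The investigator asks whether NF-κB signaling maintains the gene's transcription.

These data can be read in the usual way. Inhibitor experiments become ambiguous when loss of NF-κB activity destabilizes Tax, as can happen in T cells over a day or two of treatment. A gene controlled through any Tax-responsive pathway might then decline. That effect has not been seen uniformly across laboratories, so readers should check the protein in their own samples.

In this example, Tax is constant in the very cultures where transcription falls. Treated and control cells are already matched for the inducer, and there is no need to build a Tax dose-response curve.

Proceed by normalizing nascent CCL22 RNA to the housekeeping transcripts. Express each treated value relative to the solvent control collected at the same time, and summarize independent replicates with their uncertainty. Present the Tax blot beside the time course. Subject to the normal caution about drug specificity, conclude that the results support a role for NF-κB signaling downstream of Tax in maintaining CCL22 transcription in this line.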